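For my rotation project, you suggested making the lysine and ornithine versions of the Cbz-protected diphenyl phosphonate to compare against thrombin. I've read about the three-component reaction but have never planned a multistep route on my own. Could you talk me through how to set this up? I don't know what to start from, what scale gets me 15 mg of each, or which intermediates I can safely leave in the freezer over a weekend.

I'd make both in parallel in four steps, starting from 5-aminopentan-1-ol for the lysine analogue and 4-aminobutan-1-ol for ornithine. Protect them as phthalimides, because the mono-Boc aldehydes cyclise and the doubly Boc-protected ones condense very poorly. Start with 10 mmol of each, about a gram, which leaves room for a poor condensation and repeats. Allow three weeks.

First, reflux each amino alcohol with one equivalent of phthalic anhydride in toluene under a Dean-Stark trap. Then oxidise half with 1.2 equivalents of Dess-Martin periodinane in dichloromethane for one to two hours, working up with thiosulfate and bicarbonate. Check for the aldehyde proton near 9.8 ppm.

For the condensation, heat about 3 mmol of aldehyde with one equivalent each of benzyl carbamate and fresh triphenyl phosphite in 3 to 5 mL of acetic acid at 80 to 85 °C for two hours. Evaporate and crystallise from cold methanol, or run a column if it oils out. Expect roughly 30 to 50% of racemic product, with a phosphorus signal near 18 ppm. If heating gives a mess, try 10 mol% copper triflate in dichloromethane at room temperature overnight.

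Deprotection is the risky step, since hydrazine can also attack the phenyl esters. Try 20 mg early, with about three equivalents of hydrazine hydrate in isopropanol, warming gently and following by LC-MS, then run 100 to 150 mg. Acidify promptly, filter, purify by reverse-phase HPLC with 0.1% TFA, and freeze-dry. Hydrazine is toxic and carcinogenic, so have someone supervise your first run, and handle the products as potentially toxic protease inhibitors.

If the esters don't survive, switch to an azide, which unmasks more gently. For lysine, condense 5-azidopentanal under the copper triflate conditions, then reduce with polymer-supported triphenylphosphine in wet THF for about three days. Ornithine may behave differently, so pilot it. Small azides can explode, so plan this with your supervisor, work small behind a shield and never distil them.

The phthalimido alcohols and protected phosphonates will keep for months in the freezer, making them your best stopping points. Use the aldehydes within a day, so avoid oxidising on a Friday. Store the final compounds as dry salts, never as free amines or in methanol. When you assay them, use identical preincubation times, because inhibition is time dependent.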